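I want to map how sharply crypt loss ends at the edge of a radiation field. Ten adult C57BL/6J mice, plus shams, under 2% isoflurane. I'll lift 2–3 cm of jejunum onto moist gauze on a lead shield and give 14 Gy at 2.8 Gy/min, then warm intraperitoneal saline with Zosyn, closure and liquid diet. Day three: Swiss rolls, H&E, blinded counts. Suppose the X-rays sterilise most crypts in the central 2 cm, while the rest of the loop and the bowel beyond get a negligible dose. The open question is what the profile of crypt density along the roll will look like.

The profile should be a flat-bottomed trough about 2 cm wide, with steep walls and essentially normal crypt density on either side. The floor will hold mostly crypt remnants and a few enlarged regenerating crypts. Each wall should span roughly a millimetre or a few, depending on the beam penumbra and any movement of the loop.

The edges are steep because a crypt survives according to the dose its own stem cells receive, and survival falls quickly once the dose is high enough to kill the last of them. Epithelium migrates mainly up the villi, and three days is too short for crypt fission to fill the gap from the sides. Bordering crypts may be deeper and more proliferative, but they will hardly shift the boundary.

Could lifting out the bowel cause crypt loss of its own? That would take substantial ischaemia or crushing. The exposure lasts only five minutes, and a moist loop with its blood supply intact should suffer at most some oedema and villus tip damage, largely repaired by day three. Shams undergo the same handling, so the trough can be attributed to radiation.

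I will count viable crypts in consecutive bins of about 0.5 mm along the muscularis mucosae, normalise to shams and align each mouse on its own edges before averaging. The measure of sharpness will be the distance over which density climbs from 10% to 90% of its recovery.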